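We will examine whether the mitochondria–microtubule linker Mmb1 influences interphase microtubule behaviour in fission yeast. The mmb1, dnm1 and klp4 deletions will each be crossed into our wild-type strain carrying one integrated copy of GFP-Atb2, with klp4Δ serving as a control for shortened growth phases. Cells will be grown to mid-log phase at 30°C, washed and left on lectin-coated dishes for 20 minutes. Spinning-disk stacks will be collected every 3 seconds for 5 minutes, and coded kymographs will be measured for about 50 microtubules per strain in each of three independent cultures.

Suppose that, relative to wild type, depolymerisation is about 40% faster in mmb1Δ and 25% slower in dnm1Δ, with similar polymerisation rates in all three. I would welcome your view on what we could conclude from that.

The design suits the question. Imaging every 3 seconds gives several frames across a typical shrinkage event, coding protects the measurements from bias, and three independent cultures let you assess reproducibility, with culture as the unit of replication.

One alternative worth weighing is that the strains contain different amounts of GFP-Atb2, since tagged tubulin can alter dynamics. However, all inherit the same single integrated construct, so its effects should be shared. To explain the result, the two deletions would have to shift its abundance substantially, presumably in opposite directions, while changing shrinkage and sparing growth. Polymerisation is sensitive to tubulin supply, whereas depolymerisation is largely independent of free tubulin concentration. Your similar polymerisation rates therefore make this an unlikely explanation.

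The opposite phenotypes also fit the biology. Losing Mmb1 detaches mitochondria from microtubules, while losing Dnm1 blocks fission and leaves a fused network that can make extended contact with them. The mmb1Δ result tests the linker directly, and dnm1Δ provides supporting evidence by changing mitochondrial form.

Provided the differences hold across the three cultures, you could conclude that Mmb1 normally restrains interphase microtubule depolymerisation and that loss of Dnm1 slows it, with neither deletion appreciably affecting polymerisation rate. Together, the results support a model in which attached mitochondria slow microtubule shrinkage.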